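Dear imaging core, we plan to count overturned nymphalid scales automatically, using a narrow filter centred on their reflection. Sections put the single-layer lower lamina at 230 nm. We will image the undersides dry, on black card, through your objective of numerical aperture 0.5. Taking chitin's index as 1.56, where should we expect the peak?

Your filter choice would rest on a wavelength that has been calculated but never observed. Idealised calculations can get a curve's shape right and its position wrong, however carefully the inputs are measured.

An ideal film of that thickness peaks at 478 nm, or about 466 nm through our objective. A filter centred there may sit on the blue flank of the real peak and cost you signal.

Expect roughly 505–545 nm. Peaks and troughs from these laminae can fall 40–80 nm redward of prediction, as if the film were 20–25 nm thicker. Nobody knows why, and tilt and metal coating don't explain it. Not every lab finds the shift, so before ordering, bring us scales of several thicknesses for paired spectra and sections. We will fit a wavelength offset, verify it on scales kept aside, and centre the filter accordingly.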